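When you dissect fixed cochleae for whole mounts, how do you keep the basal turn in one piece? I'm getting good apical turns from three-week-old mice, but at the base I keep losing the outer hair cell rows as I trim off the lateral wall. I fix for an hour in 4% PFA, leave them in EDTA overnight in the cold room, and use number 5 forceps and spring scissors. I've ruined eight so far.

Most likely the base is still partly calcified, as overnight in the cold is often too little at three weeks. Try 120 mM EDTA, pH 7.4, for two to three days at room temperature, rotating in several millilitres and changing it daily. Press the bone beside the base before dissecting. It should dent like rubber, and any crunch means another day.

If it's already soft, I'd look at these next.

- Pulling on the lateral wall tears the basilar membrane through the outer hair cells. Separate the turns first and cut the base into two or three arcs that lie flat. Under PBS, hold only the modiolar side and trim by pressing straight down with a fine scalpel or razor chip on Sylgard, since scissors twist the tissue.
- You may be trimming too close. Leave a thin strip of spiral ligament, removing just enough for it to mount flat.
- If the tissue is mushy, the base may be underfixed. Open both windows and the apex, gently flush PFA through, and fix for two hours at room temperature if your antibodies tolerate it.

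If you still lose rows, stain with the wall attached and trim just before mounting. Practise on spare ears with phalloidin, and photograph the pieces in order so you can reconstruct the full length without needing an intact turn.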